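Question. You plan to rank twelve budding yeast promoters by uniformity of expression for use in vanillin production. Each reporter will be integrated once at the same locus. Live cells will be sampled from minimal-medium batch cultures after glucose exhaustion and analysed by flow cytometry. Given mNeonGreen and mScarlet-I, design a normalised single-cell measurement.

Model answer. Copy-number variation is the obvious concern, but single integration removes it. More important, the culture conditions change the interior of the cells in which the signal arises. Anything that alters detection unevenly creates apparent variation in the quantity detected. Similarly, voltage distorts a microscope's focus within a liquid crystal, exaggerating differences in molecular rotation between depths.

Here, glucose exhaustion strongly acidifies only some cells. Despite similar quoted pKa values, mNeonGreen dims after abrupt glucose withdrawal, probably from the acidity, while mScarlet-I persists, and the same is likely in exhausted cultures. Their ratio could show two populations whichever protein is the reference, and a uniform promoter would be rejected.

I would therefore put mScarlet-I behind every candidate, gate out doublets and budding cells, and divide red fluorescence height by forward-scatter height. Before ranking the spreads, I would confirm in an equally exhausted constitutive control that red correlates with scatter and that the quotient is unimodal.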